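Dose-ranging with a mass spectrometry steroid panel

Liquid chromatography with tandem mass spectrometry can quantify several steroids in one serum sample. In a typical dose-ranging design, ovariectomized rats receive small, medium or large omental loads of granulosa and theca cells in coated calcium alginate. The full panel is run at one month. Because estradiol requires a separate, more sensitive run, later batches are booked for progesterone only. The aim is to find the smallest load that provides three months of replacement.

Book the estradiol run for every week through day 90, and choose the load from the complete curves. The two steroids can part company at about day 40-60, with estradiol declining while progesterone holds. However precise the instrument, progesterone cannot reveal that loss. Neither can suppressed gonadotropins or unbroken capsules with viable cells and scant fibrosis. A load that barely suffices at one month may thus be inadequate at three.

Begin by adding ovary-intact animals to define the target range, and ovariectomized animals with empty capsules to define the baseline.

Next, consider duplicating at least one load with strontium chloride as the crosslinker, keeping everything else the same. Set its concentration in a pilot of capsule strength, cell survival and hormone release. This substitution may keep estradiol level and the gel free of visible mineral, but it has had little testing. Give it its own empty-capsule controls, since strontium acts on bone.

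During follow-up, measure progesterone, FSH and LH alongside estradiol. Protect instrument time for the final month, when any difference between gels should be plainest.

For each load and gel, compute R = (T90 − C90)/(T30 − C30). Here T is the treated mean and C the matching empty-capsule mean on the indicated day. An R of one means output was retained, while 0.5 means half was lost. Also fit each animal's slope after day 40 and compare crosslinkers. Select the smallest load that stays in range throughout.

Finally, apply von Kossa stain to capsules retrieved early and late. When only calcium capsules mineralize and lose estradiol output, the gel is the leading suspect, although stiffness could matter instead of calcification. Rising progesterone, or losses with both gels, calls for examining luteinization, oxygen delivery and cell death.

The decline is not universal, and nobody knows why laboratories differ. Uncoated subcutaneous calcium beads can secrete well for twelve weeks. Verify the time course for your own formulation, site and duration.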